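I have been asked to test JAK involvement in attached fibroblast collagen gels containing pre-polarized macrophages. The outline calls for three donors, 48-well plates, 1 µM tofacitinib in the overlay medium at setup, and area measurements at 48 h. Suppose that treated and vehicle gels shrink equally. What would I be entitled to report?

I notice that I would be intervening at just one point in a response that takes time to build. If susceptibility changes along the way, a null result might describe my timetable and tell me little about the pathway. Reporting that macrophages bypass JAK could therefore bury a real dependence. I could only say that this dose, at setup, had no effect.

The monocyte version of the assay gives me grounds for suspicion. There, 1 µM tofacitinib misses at 0 h but largely blocks contraction at 24 h, and TGF-β receptor inhibition runs the opposite way. With the cause unknown, I cannot assume that macrophages behave alike. Nor can I simply borrow 24 h, because their gels finish contracting by 48 h, about when monocyte gels begin.

I will first scan untreated gels frequently to find the lag. Then I will dose separate triplicates at setup, midway through the lag and shortly before its end, keeping each drug-free until its turn and adding into the existing medium with matched vehicle. A later window, if there is one, should appear as inhibition in a delayed arm. Before reporting a negative across all the times, I will confirm phospho-STAT3 suppression in parallel gels.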